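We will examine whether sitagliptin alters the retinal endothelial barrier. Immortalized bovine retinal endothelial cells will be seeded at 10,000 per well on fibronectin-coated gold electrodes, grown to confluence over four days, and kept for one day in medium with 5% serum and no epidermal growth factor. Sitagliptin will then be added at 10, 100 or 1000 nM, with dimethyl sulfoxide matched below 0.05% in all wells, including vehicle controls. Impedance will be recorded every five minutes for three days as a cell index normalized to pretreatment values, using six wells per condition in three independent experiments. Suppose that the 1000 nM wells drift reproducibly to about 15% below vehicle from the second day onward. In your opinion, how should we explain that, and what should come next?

I first wonder whether I am seeing fewer cells on the electrodes. Losing even a few percent of the coverage could lower the index appreciably, since current favours bare patches. However, 1000 nM sitagliptin is around therapeutic plasma levels and far below usual cytotoxic concentrations, and confluent endothelium spreads to close small gaps. Drug-induced death is therefore an unlikely explanation for a slow, modest drift.

Next I ask whether the supporting materials could act differently in treated wells. The dimethyl sulfoxide is low and matched, any phosphate counterion is trivial beside that in the medium, and the gold and tiny measuring current should do little. Growth factor withdrawal, evaporation and nutrient depletion also affect vehicle wells, although they may sensitize the cells. Fibronectin deserves a thought because DPP-4 binds it, but that binding does not depend on the catalytic site that sitagliptin occupies, so I would not expect the drug to loosen attachment directly.

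Serum is less inert, since it supplies both soluble DPP-4 and peptide substrates. Sitagliptin will inhibit that enzyme along with the cellular one. This could change where the drug acts, but it would still be a real effect on the monolayer. With half-inhibition at roughly 20 nM, I would expect some trend at 100 nM too. A completely flat response there would suggest that near-total inhibition is needed or, less probably, that another target is involved.

I would explain the result as a modest, delayed weakening of the barrier by sitagliptin, probably through altered signalling and junction remodelling, without equating it to a 15% rise in permeability. Next I would stain for VE-cadherin and claudin-5 at onset and on day three, counting nuclei to confirm coverage, and measure tracer flux across inserts. Measuring DPP-4 activity at each dose and testing an unrelated inhibitor would then establish whether the enzyme is responsible.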